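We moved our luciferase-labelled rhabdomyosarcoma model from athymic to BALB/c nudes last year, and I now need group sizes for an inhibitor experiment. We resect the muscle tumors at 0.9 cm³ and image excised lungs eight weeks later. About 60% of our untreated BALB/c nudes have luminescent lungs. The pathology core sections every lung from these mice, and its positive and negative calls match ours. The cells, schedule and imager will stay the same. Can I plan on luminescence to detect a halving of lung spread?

A hasty answer would reject your imaging endpoint because you changed strain, and would commit you to sectioning work you do not need.

The worry arises when a luminescent fraction is borrowed from one host for another. That fraction is incidence multiplied by detection sensitivity, so a host that grows smaller deposits can have dark lungs despite frequent metastases. Such a study has to be scored and powered on histology. Laboratories have had mixed results on this, which is why each should check its own model. Your core has already done so by reading both bright and dark lungs from BALB/c nudes, and your 60% comes from that same host. Go ahead with luminescence.

1. Randomize the mice to vehicle or inhibitor. Keep resection at 0.9 cm³ and lung collection eight weeks later, since those are the conditions your validation covers.

2. Hold the luciferin dose, delay to imaging, exposure and positivity threshold at their established values. Have someone unaware of treatment score the images.

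3. Calculate the group size for 80% power at two-sided 5% significance from n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)². Your control fraction a is 0.60, the treated fraction b is 0.30, and their mean m is 0.45. This gives about 42 evaluable mice per arm.

4. Allow for your usual losses. If you expect to lose one mouse in ten to surgery or local regrowth, enroll 47 per arm.

5. Compare the proportions of luminescent lungs with a chi-squared test, and report the difference with its confidence interval. Keep the fixed lungs so that you can settle borderline images or ask whether the inhibitor made deposits smaller.

Check imaging against sections again if you later change the host, cell line, schedule or instrument.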